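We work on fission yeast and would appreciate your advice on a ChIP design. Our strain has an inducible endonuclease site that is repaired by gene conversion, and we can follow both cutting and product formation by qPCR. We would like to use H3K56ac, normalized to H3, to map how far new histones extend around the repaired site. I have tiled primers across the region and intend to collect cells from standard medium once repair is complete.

Before mapping, find out whether the mark survives long enough to map. In budding yeast, sirtuins appear to clear it from a repaired break so rapidly that H3K56ac/H3 stays about level despite an active checkpoint. Fission yeast also has a sirtuin that targets K56, so your map could come out falsely empty. The evidence is confined to single-strand annealing in the other yeast, however, so run a pilot.

1. Grow matched cultures with and without nicotinamide, present from before reassembly to the end. Try 25 mM, and check sirtuin inhibition by blotting bulk H3K56ac.
2. Monitor cutting, repair and Chk1 phosphorylation under both conditions.
3. Collect frequently while product is forming. Your planned endpoint may be too late, as the signal can disappear even with inhibitor.
4. Using shared chromatin, determine (H3K56ac IP/input)/(H3 IP/input) around 0.6 kb from the site and at an unbroken locus. Compare each separately with its preinduction level.

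If a local peak emerges only with nicotinamide, run your tiled primers on those samples. Either way, use total H3 loss and return to assess reassembly.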